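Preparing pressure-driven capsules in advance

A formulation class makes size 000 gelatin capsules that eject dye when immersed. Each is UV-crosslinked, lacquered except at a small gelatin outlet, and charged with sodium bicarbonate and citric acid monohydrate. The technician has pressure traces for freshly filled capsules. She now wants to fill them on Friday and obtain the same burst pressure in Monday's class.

Dry the air around the powder, and leave the acid undried. Little water crosses the lacquer, so the acid's own water helps drive gas production. Meanwhile, the immersed outlet appears to weaken steadily. It opens when rising pressure meets falling strength, so a slower capsule bursts more feebly. Drying the acid can cost over half the burst pressure.

Use about 420 mg of powder per capsule, with 1.2 parts bicarbonate to one part monohydrate by mass. At 15–19% relative humidity, mix, fill, close the seams with UV-curing glue and heat-seal the capsules in foil. Store them at room temperature without desiccant, because cold and desiccant both embrittle shells. For about three days, expect similar pressure but later firing.

If constant timing requires dried acid as well, protect the outlet with an enteric coat, use water-permeable polyurethane beside the powder, and allow 30 minutes in simulated gastric fluid before transfer to intestinal fluid.

The evidence is limited, so compare pressure traces from at least five fresh and five stored capsules.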